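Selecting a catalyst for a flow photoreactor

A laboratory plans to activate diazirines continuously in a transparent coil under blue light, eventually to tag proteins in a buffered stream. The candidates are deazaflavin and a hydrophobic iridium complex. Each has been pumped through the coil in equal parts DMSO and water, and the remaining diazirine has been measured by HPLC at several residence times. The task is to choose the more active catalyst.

Repeat the deazaflavin series with a feed of phosphate-buffered saline, containing only the roughly 2% DMSO that enters with the stocks. Inside the lit coil, deazaflavin oxidises DMSO to dimethyl sulfone and consequently breaks down sooner. A feed formulated to dissolve iridium therefore understates what deazaflavin can do in a buffered stream. Retain the mixed solvent for the hydrophobic complex, match concentrations, illumination and residence times, and give buffer performance the greatest weight. The size of the loss is only loosely known, so measure it by running deazaflavin in both feeds.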